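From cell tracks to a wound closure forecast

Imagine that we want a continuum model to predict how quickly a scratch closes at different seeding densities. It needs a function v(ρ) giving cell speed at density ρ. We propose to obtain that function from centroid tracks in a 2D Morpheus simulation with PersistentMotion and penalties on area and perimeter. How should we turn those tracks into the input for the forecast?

Start with what moves a centroid. A Potts cell is a set of pixels, and its centroid r shifts whenever an accepted copy adds or removes one. After equilibration, we can estimate v(ρ) as the mean of |r(t + 50) − r(t)|/50, with time in Monte Carlo steps and positions unwrapped across periodic edges.

It follows that v(ρ) inherits the rules for accepting copies. Area and perimeter penalties allow copies that disconnect a cell, whereas ConnectivityConstraint forbids them. For PersistentMotion in 2D, this choice sets the sign of the slope: dv/dρ is positive without the constraint and negative with it. Fitting the proposed runs directly would tell the forecast that cells are fastest deep in the sheet, when the other setting makes them fastest at the sparse wound edge.

We therefore need two functions. Generate the second across the full density range with the constraint as the only change, making sure that isolated cells still move. If a rise remains, keep it in the forecast. If it is gone, report that it depended on the connectivity setting, and calibrate v(ρ) from tracks of the real cells before predicting closure times.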